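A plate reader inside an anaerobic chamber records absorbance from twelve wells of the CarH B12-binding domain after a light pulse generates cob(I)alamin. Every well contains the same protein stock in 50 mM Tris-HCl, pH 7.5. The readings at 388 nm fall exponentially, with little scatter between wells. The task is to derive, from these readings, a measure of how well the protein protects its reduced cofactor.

A hasty fit would understate that protection. Suppose Co(I) disappears through parallel first-order routes, one depending on the buffer. Then A(t) = A∞ + ΔA·exp(−kt), with k = k(other) + k(buffer). The sum still gives one exponential, so identical wells cannot separate its terms. Only varying the buffer exposes the second, and CarH forms Co(II) faster in Tris than in phosphate. Therefore, add wells of protein thoroughly exchanged into phosphate, matching pH, ionic strength, temperature, degassing and illumination. Report ln(2)/k for each buffer. Phosphate may contribute too, so its half-life remains a lower bound.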